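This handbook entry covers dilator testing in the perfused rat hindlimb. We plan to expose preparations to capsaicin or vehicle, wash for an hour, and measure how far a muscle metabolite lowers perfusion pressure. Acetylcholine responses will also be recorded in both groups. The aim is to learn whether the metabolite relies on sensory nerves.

Capsaicin can suppress endothelial nitric oxide (NO) while a prostanoid keeps acetylcholine relaxation looking normal. This happens in rat mesentery, which is reason to check the hindlimb.

1. Maintain 10 µM indomethacin, starting 15 minutes beforehand, to block prostanoid compensation.
2. Constrict with 70 mM KCl, substituted for sodium, to eliminate hyperpolarization-dependent dilation.
3. At the metabolite's usual time, apply 100 nM acetylcholine for one minute to reveal the NO component.
4. Compare percentage relaxation with time-matched vehicle. Proceed if it holds. Otherwise, lost NO could explain a smaller metabolite response, so confirm nerve involvement without capsaicin.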